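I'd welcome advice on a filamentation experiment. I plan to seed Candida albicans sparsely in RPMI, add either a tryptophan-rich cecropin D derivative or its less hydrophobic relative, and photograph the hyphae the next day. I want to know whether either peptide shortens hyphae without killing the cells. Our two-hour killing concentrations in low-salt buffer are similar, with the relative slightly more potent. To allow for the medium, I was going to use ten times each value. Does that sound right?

Drop the shared factor. Over 24 hours in dilute RPMI cultures, the tryptophan-rich peptide gives 90% inhibition at its unadjusted buffer killing concentration, so ten times that is far too much. Its relative needs roughly 30 times its own value for the same inhibition. Similar potency in buffer hides that gap.

Run a pilot this way:

1. Use the RPMI, seeding density and incubation time planned for the photographs, and include untreated wells.
2. Dilute each peptide separately in twofold steps. A span of 0.4–100 μM is workable, provided it brackets the buffer value on both sides.
3. Measure hyphal length at every concentration.
4. Add Sytox Orange and look for wells where hyphae are partly shortened and most cells exclude the dye. If neighbouring wells jump from no effect to permeabilisation, test concentrations between them.
5. Count colonies at the candidate doses, since your claim is about survival and intact membranes cannot establish that.

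Take the final photographs at the two doses this pilot selects, going below the buffer killing concentration for the tryptophan-rich peptide.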